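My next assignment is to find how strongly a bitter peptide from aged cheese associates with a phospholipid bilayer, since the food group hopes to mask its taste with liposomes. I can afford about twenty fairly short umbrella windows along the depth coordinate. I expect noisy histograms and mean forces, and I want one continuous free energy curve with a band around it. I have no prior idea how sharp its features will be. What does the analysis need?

A Gaussian process can combine both kinds of observation, but I will have to learn its kernel. My instinct would be to supply each window's variance as known noise. With nonaarginine at a bilayer, that choice drives the length scale to collapse, and the error ends up about sixfold larger than with inferred noise. My peptide may behave differently, but that is reason enough to check, and to make inferred noise my main fit.

I will take k = w² exp[−(x−x′)²/(2ℓ²)] and differentiate it to get the joint matrix K for energies and gradients. Then C = K + blockdiag(σf²I, σd²I), with a jitter of 10⁻⁸ on the diagonal. All histogram values share σf, all forces share σd, and I fix neither. For the logarithms of these two, ℓ and w, I will start with wide normal priors matched to my window spacing, energies and forces. They must let the noise rise well past the sampling error.

Each histogram has an arbitrary offset. I handle that with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H records window membership and its force rows are zero. With my data in y, I add the log priors to ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ].

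Sampling is worth its few minutes, because it roughly halves the frequency of overconfident fits compared with optimizing, and helps most with sparse data like mine. I will start four No-U-Turn chains far apart, with 500 warmup steps and 1,000 draws. I need R̂ < 1.01, effective sample sizes > 200 and no persistent divergences.

The curve will be the mean across draws. Its covariance is the averaged conditional covariance plus the covariance among conditional means, and will probably still be on the small side. I must see whether ℓ splits into modes or falls far below the spacing, and whether deleting data broadens the band.

A fixed-noise version would earn my trust only if, with everything else identical, it avoided collapse and matched both this fit and a well-sampled weighted histogram profile. I cannot afford that reference, so I will infer both noise terms.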